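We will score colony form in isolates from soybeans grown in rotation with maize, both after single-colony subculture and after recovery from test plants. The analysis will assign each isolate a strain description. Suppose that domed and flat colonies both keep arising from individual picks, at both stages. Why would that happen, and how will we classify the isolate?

Two distinct bacteria can persist together through streaking and nodulation, so recurrence will not count as dimorphism. Tight attachment and carry-over in slime are possible, unconfirmed explanations.

We will vortex single colonies for five minutes at maximum speed in buffered sodium deoxycholate at a strength both forms survive, a treatment backed by practical success but no comparative test. After dilution plating and at least a week's incubation, we will replate and fingerprint each form. Isolates that still split will remain unresolved. True-breeding, genetically distinct lines will be analysed as separate organisms.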